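Some sequences pass through a laboratory process less readily than others, so scarcity in the output need not mean scarcity in the sample. Duplications discovered with long DNA reads illustrate this. Short-read sequencing often misses them even when their junctions are easy to distinguish, probably because those regions yield few accurate reads. The DNA is there, but is poorly reported.

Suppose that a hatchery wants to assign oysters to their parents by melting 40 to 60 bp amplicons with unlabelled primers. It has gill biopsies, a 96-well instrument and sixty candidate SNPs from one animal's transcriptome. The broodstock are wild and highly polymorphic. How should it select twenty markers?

Here too, diverse sequences must pass through one process before being read. An allele linked to an unseen primer-site variant could fade as the junction does, making a heterozygous offspring look homozygous and excluding its true parent. Here, however, we are free to choose an easier locus.

In plant assays, even a 5' mismatch can displace a heterozygote's curve toward the fully matched allele's homozygote, probably by weakening initial annealing. To check for this in oysters, run the candidates on two dozen unrelated adults and flag any with more than one reproducible heterozygote shape. Use outside primers to sequence unusual heterozygotes, ordinary ones and apparent homozygotes. Wherever a primer site varies, substitute a spare marker.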